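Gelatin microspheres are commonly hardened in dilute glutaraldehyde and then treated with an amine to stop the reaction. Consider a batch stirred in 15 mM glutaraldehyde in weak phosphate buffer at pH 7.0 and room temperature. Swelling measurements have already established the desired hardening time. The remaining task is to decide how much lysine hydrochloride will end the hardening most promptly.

A large excess can disappoint, because the hydrochloride brings salt that may slow the reaction. In particle-free solutions at the working pH, compare 20, 50, 100, 150 and 200 mM, alongside 50 mM supplemented with 150 mM NaCl. Slowing in this control implicates salt. Follow baseline-corrected absorbance at 437 nm for 30 minutes, then divide by the 24-hour plateau shared by the high doses. Select the greatest early conversion, since endpoints conceal speed. An optimum near 50 mM is plausible but thinly supported, and color is indirect, so confirm critical timings with an aldehyde assay.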